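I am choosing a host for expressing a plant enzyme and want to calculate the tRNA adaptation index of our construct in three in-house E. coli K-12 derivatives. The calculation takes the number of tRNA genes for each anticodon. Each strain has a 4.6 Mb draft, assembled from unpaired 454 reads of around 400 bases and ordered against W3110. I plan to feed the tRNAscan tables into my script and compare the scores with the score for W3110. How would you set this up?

Fix the copy numbers first, because these drafts will probably show only about half of K-12's 86 tRNA genes. Tandem arrays longer than a read tend to drop out whole, as do most tRNAs in rRNA operons. Some anticodons may therefore appear to have no gene at all, and your scores would reflect assembly gaps. Deeper sequencing of the same kind will not help.

1. Run the same predictor on W3110 and the drafts, including their unplaced contigs.
2. Mark every reference tRNA in an rRNA operon or a repetitive array about a read long or longer.
3. Align each draft to W3110. Where marked loci fall at contig breaks, use the full reference copy numbers and label them as assumed. Restoring just one copy per gene would still distort the weights.
4. Investigate isolated tRNAs missing from unique sequence, and change their counts only if the loss is confirmed.
5. Calculate the index from the corrected tables.

The strains may then score identically. If your choice depends on real differences within the arrays, obtain reads that span them.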